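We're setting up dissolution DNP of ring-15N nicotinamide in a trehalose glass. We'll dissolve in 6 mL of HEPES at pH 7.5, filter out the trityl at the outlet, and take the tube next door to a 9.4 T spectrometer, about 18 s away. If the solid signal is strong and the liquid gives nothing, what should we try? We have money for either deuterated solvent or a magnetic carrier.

Leftover radical is the usual suspect, but your filter removes it before the journey.

Look instead at the stretch between the magnets, where the sample sits at a pH that only seems safe. Being far above a pKa tells you that few molecules are protonated at any instant. It doesn't tell you how long their spins last in a weak field, and brief proton visits may be enough to relax them.

That explanation is unproven, but neutral nicotinamide, four units above its pKa, can lose essentially all its ring polarization in your 18 s. Neither purchase cures this, so you could spend the money and still abandon a usable compound.

Try ordinary water containing 40 mM Tris, 0.2 g/L EDTA and about 0.15 M NaOH, adjusted to pH 13. Verify pH 12–13 after dissolution, and carry it without a magnet or protective additive. Don't stop at pH 8–9, where the lifetime is little more than half as long, and skip D2O, which can do worse in base. Keep alkali out of the stock, because it hydrolyzes nicotinamide.

Results vary between labs, so compare this with your HEPES run. Detect without neutralizing, and look for a peak near 300 ppm with a T1 of roughly half a minute.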